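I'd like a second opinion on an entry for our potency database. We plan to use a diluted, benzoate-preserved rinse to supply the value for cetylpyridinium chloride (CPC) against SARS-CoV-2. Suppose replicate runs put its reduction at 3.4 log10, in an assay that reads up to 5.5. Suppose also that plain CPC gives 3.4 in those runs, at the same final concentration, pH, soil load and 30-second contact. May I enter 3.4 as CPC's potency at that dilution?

Yes, you may. Borrowing a product's number goes wrong when its other ingredients change what the active does. Benzoate does weaken CPC against this virus in vitro, and a full-strength rinse containing it can give roughly 3 log10 where 0.07% CPC gives over 5. With only a rinse result, I would ask you to test CPC by itself and then restore the suspect excipients individually.

Your plain CPC arm already supplies the deciding measurement. It agrees with the rinse under matched conditions, and 3.4 is about two logs below your assay's ceiling, so the agreement is not an artifact of both samples running out of detectable virus. Whatever the ingredients are doing in that diluted mixture, its result represents the active's potency under these conditions. There is no shortfall for further experiments to explain.

Record the final CPC concentration, pH, soil load and contact time, and attach both sets of replicates with their spread. Then enter 3.4 log10 as planned.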